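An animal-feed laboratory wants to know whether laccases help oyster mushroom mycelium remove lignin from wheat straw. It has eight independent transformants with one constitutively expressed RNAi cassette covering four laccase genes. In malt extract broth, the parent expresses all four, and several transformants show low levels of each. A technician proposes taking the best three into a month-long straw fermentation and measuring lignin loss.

**1. What measurement should decide which lines go forward?**

Every target must be measured in mycelium growing on straw. Knockdown can change with the substrate despite a constitutive cassette, so a laccase suppressed in broth might match or exceed the parental level during fermentation. Few fungi have been examined for this, and comparing straw with broth will show whether it happens here.

**2. How is that measurement made?**

Use a parental time course on straw to choose early and late harvests covering each gene's induction. Grow all eight lines, the parent and an empty-vector control in at least triplicate. Assay targets and untargeted laccases individually, with primers outside the cassette's fragments. Normalize to stable fungal references, then to the parent on straw that day. For efficiencies near 100%, report 2^(−ΔΔCq) per gene, without averaging across genes.

**3. Suppose one target escapes in every line and lignin loss is normal. Are laccases dispensable?**

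That does not follow, because the escaped enzyme could be doing the work. Redesign the cassette or confine the conclusion to silenced genes. Confirm transcripts, total laccase activity and agreement between lines in the final fermentation.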